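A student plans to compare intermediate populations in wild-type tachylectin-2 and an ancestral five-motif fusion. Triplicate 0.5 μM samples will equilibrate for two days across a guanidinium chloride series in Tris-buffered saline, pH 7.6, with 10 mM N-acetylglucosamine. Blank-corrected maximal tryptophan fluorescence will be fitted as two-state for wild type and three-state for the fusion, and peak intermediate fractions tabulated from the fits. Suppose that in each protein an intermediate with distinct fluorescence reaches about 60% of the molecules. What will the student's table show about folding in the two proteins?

I'll start with what each fit is able to report. A three-state model contains native, intermediate and unfolded populations, so it can return a peak intermediate fraction. A two-state model contains only native and unfolded protein, so its intermediate fraction is zero at every denaturant concentration, whatever the data look like.

Could that choice of models create a difference by itself? It would be harmless if wild type had only a few percent of intermediate, but here it has 60%, the same as the fusion. The error is therefore as large as the quantity being compared.

I wonder whether the wild-type fit would fail visibly enough to warn the student. It might, since an intermediate with distinct fluorescence can produce a shoulder or systematic residuals. But at a 60% peak the two transitions overlap considerably. If the intermediate's signal lies between those of the native and unfolded states, the curve can resemble one broad sigmoid, which a two-state fit absorbs through a lower m-value and adjusted baselines. The apparent stability would then be misleading too. Triplicates would reproduce the same shape, and even an obviously poor fit would still put zero in the table.

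So I expect the table to show roughly 60% intermediate for the fusion, provided its fit is well constrained, and none for wild type. It will suggest that wild type folds more cooperatively and has lost an ancestral intermediate, although the two peak populations are actually equal. I would fit both proteins with both models, compare residuals and m-values, and report the range of intermediate fractions each dataset permits. Fitting several emission wavelengths globally, or adding circular dichroism, would help resolve an intermediate hidden in a single intensity curve.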